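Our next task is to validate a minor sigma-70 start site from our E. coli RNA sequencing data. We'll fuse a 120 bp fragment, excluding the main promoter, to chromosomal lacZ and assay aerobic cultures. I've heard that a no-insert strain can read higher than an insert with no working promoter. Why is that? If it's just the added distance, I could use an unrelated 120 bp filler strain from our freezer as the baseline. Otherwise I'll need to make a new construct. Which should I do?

Nobody knows why. The effect is established for one sigma-70 fragment in aerobic culture, but it hasn't been traced to distance or any other cause. You therefore have no grounds to assume that a filler shares your fragment's background. Make the new construct.

The baseline matters because the no-insert value can be about double the fragment's background, leaving room for a genuine minor promoter to go unnoticed.

Use your start site to find the −10 element, and convert its −11 adenine to thymine within the same 120 bp and junctions. If other candidates face lacZ, mutate them individually and all together. Run the intact, mutant and no-insert strains in one host on the same day, with at least three independent cultures each. Activity is estimated by the intact mean minus the fully mutated mean.

While you wait for that comparison, leave any reading near the no-insert value unresolved. If expression doesn't fall, report no activity detected from that element and retest without repression. If it falls reproducibly, accept the secondary promoter as active.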